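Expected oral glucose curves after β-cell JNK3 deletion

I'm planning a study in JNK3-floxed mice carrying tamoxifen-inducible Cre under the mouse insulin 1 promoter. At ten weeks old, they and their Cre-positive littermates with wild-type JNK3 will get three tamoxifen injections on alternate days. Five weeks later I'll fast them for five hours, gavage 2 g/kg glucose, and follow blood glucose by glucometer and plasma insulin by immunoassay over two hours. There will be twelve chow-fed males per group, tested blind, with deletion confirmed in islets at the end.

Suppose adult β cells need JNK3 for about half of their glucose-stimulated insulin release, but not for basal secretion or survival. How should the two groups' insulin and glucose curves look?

A β cell in a floxed mouse develops with JNK3 present and Cre held largely outside its nucleus. The transgene could itself affect the cell, but the controls carry it too, so that effect is shared. Leaky recombination would affect only floxed mice, yet it would have to involve a substantial fraction of cells to matter. Even 10% premature deletion would remove only about 5% of stimulated secretion, and those cells would simply reach the intended state early.

At ten weeks, tamoxifen sends Cre into the nucleus, the gene is excised in most β cells, and existing JNK3 decays. Five weeks allows ample protein turnover and lets the acute effects of tamoxifen, given to both groups, subside. The cell survives and meets basal demand normally, including during the five-hour fast.

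Within minutes of gavage, it encounters rising glucose and gut incretins, but releases only about half the usual extra insulin. The liver is restrained less and muscle takes up glucose more slowly, so the cell experiences a stronger, longer stimulus. This feedback could narrow the measured insulin gap. However, the catching up depends on higher glucose, so it cannot normalise both curves. Insulin-independent glucose disposal likewise softens the defect without being likely to erase it.

The groups should therefore start with similar fasting glucose and insulin. Knockouts should show a blunted insulin rise over the first 5–15 minutes, roughly half the control increment or somewhat more, given incomplete deletion and feedback. Their glucose should peak higher, at around 15–30 minutes or slightly later, and fall more slowly, giving a larger area under the curve before approaching baseline at about two hours. Later insulin values may converge while remaining low for the prevailing glucose. The expected picture is moderate glucose intolerance with normal fasting values.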